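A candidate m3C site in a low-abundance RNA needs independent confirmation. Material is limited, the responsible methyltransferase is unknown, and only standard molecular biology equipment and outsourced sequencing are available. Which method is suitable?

I would use targeted RT-PCR and amplicon sequencing, with and without AlkB demethylation. Split DNase-treated RNA into treated and mock reactions of roughly 100 to 200 ng, ideally in triplicate. Use an enzyme that reads through m3C and leaves mismatches, such as ProtoScript II (supplied buffer, 1 mM dNTPs, 42 °C) or Induro, and a gene-specific UMI primer, aiming for 1,000 molecules each.

Mismatches at the C that fall after AlkB support m3C. Include threonine tRNA position 32 as a positive control and an unmodified transcript for background. Sensitivity outside tRNA is less certain, so require agreement between replicates.

If the candidate came from AlkB-sensitive mismatches already, use hydrazine and aniline cleavage with ligation-mediated PCR instead. It gives chemically independent evidence, but needs more RNA and a fume hood.

Before spending any sample, check that the original reads aren't mismapped tRNA fragments.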